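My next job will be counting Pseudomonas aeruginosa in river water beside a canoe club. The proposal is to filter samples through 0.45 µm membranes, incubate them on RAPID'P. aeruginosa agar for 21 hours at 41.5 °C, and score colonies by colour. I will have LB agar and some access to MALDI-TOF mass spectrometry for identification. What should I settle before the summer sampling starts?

This is river water, and the way to read this agar depends on the sample. In treated wastewater effluent, most true colonies are brown-tinged, and about a quarter of blue, green or brown colonies fail when restreaked on the same agar. Those failures are nearly all other organisms. I can't assume those proportions for a river, but if it behaves similarly, ignoring brown would miss real colonies and trusting the membrane would count false ones.

So I will take 30–40 colonies from the first membranes, covering blue, green, brown and brown-tinged ones. I will streak each on both RAPID'P. aeruginosa agar, at most eight per plate, and non-selective LB, then incubate as before. Using the LB growth, I will identify by MALDI-TOF every isolate that fails on the selective agar and some that survive.

If the failures are other species and most survivors are P. aeruginosa, I will restreak all summer and count only what regrows. If not, or if hardly any fail, I will drop that screen and identify colonies from LB.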